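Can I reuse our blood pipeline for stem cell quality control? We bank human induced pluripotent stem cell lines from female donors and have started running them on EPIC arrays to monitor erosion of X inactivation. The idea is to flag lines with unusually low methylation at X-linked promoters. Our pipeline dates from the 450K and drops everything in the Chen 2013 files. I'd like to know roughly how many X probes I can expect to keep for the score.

You will need to count them, and to update your lists. The fraction your pipeline drops across the array is no guide, since Chen's polymorphic file includes no X or Y probes at all. People miss this because the accompanying cross-reactive file includes both. A donor's variant under a retained probe could shift its signal and be mistaken for erosion. Those files also cannot cover probes introduced with EPIC.

Take a recent variant annotation for your EPIC version, intersect it with your manifest, and tabulate distinct probes by chromosome. If X comes back empty, choose another. Then exclude probes with variants above 1% minor allele frequency, ideally looking at the extension site and the five terminal bases. On the 450K that means about 150–180 X probes, but EPIC numbers will differ, so rely on your own count.

Do the same tabulation for an EPIC cross-reactive list, and subtract the union of the two from your X total. For your score, also consider omitting repeats and cancer-testis promoters, as those promoters tend to be methylated regardless of inactivation. Save the versions, cutoff and removals with your banking records.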